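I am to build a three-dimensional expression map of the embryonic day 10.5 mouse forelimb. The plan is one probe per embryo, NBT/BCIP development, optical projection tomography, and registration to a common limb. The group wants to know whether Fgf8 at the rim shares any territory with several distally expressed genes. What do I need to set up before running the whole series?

In warped chick wing scans, dark Fgf8 stain maps beyond the ridge and falsely overlaps mesenchymal genes. Mouse might behave similarly, so I'll test first.

I'll map a ridge marker and an adjoining mesenchymal marker, a few embryos each, using our darkest staining and our thresholds. Hybridised, stage-matched sections must show them in separate layers. If the boundaries agree, I'll keep NBT/BCIP. If only the maps overlap, I'll treat overlaps up to that depth as unresolved and try fluorescent tyramide. Warping can't reliably separate touching layers even then, so sections will decide coexpression.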